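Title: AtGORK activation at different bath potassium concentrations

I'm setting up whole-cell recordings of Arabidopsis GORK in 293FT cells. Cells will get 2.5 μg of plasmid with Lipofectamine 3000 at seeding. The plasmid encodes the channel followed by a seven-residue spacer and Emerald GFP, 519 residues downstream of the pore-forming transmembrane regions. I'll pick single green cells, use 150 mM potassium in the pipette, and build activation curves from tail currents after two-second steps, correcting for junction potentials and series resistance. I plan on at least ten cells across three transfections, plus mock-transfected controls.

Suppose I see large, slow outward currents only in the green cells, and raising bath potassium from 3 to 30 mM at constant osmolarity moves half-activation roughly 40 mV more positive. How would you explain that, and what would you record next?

That result would reflect GORK's characteristic regulation by external potassium: raising bath potassium makes the channel harder to open. Next, I would record a full potassium series with washout in the same cells.

With 150 mM inside, the potassium equilibrium potential moves from about −99 mV in 3 mM to about −41 mV in 30 mM. Your 40 mV shift means that gating follows much of that 58 mV change. External potassium stabilises the closed channel, so it opens mainly where potassium will flow outward, as guard cells need for stomatal closure. Because you measure tails at a fixed voltage and normalise within each solution, driving force cancels out of the activation curves.

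Could the bulky GFP be distorting this? It would have to prevent conduction or alter potassium sensing. Large, slow currents confined to green cells show that the fusion conducts and gates, and the tag sits beyond a spacer at the end of a long cytoplasmic region, across the membrane from the bath. Any fixed offset in half-activation would be shared by both solutions, and the shift has the direction and approximate size expected of GORK. The tag doesn't change the interpretation.

For the series, use 1, 3, 10, 30 and 100 mM potassium in varied order, substituting NMDG at constant osmolarity and returning to 3 mM to confirm recovery. Fit Boltzmann curves and plot half-activation against log concentration. Expect roughly parallel curves moving progressively positive, with slower activation at a given voltage as potassium rises. In each solution, also vary the tail voltage after a fixed activating step. The reversal potential should move by close to 58 mV per tenfold change, perhaps less at the lowest concentrations, giving you potassium selectivity and potassium-dependent gating from the same cells.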